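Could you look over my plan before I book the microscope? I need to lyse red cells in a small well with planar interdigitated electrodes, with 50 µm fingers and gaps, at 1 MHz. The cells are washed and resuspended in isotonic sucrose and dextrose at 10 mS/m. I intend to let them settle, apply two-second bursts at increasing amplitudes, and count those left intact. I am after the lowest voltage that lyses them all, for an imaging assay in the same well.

Your plan suits this experiment. Watching stationary cells misleads in saline, where negative dielectrophoresis drives them to the weak field over electrode centres and protects them. Your medium is over a hundred times less conductive than saline. At 1 MHz, red cells in it experience positive dielectrophoresis, which draws them towards the strong field at the edges. Go ahead with the static series.

1. Load the well, allow a fixed settling time, and count intact cells in several fields.
2. Apply a low amplitude and confirm that cells move to the edges.
3. Deliver a two-second burst, wait a fixed interval, and count again.
4. Increase by about 1 V at a time, using fresh suspension so that earlier damage and released ions do not carry over.
5. Take the lowest amplitude that leaves no intact cells, and repeat it alongside an unpowered control.

Make sure the well stays comfortably below 50 °C. Report the voltage together with the conductivity, cell concentration, burst length and electrode dimensions, and keep those the same in your assay.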